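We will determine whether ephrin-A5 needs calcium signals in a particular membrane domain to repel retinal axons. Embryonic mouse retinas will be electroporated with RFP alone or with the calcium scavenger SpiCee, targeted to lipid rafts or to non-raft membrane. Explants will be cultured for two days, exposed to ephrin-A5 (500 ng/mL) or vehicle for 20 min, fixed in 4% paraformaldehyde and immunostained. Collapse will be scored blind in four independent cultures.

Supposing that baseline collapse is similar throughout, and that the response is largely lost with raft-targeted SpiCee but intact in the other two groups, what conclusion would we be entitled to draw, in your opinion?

I picture a growth cone that has carried SpiCee for two days. It has extended an axon and kept a normal baseline shape, so chronic buffering has not obviously disabled it. Then ephrin-A5 arrives, Eph receptors cluster, and local calcium rises. A nearby scavenger can blunt that signal throughout the 20 minutes, after which fixation preserves the outcome.

Could the raft construct block collapse simply by occupying the membrane? It would have to disturb rafts enough to nearly abolish Eph signalling while leaving outgrowth and morphology intact. The non-raft construct controls for general expression burden, though not for raft crowding itself. Still, a small lipid-anchored protein on the inner leaflet is unlikely to displace that much machinery, whereas calcium binding is what it is built to do. A raft-targeted version unable to bind calcium would be a useful confirmation, but I don't think crowding is the likely explanation.

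I also wonder whether the non-raft scavenger is simply too weak. That would require substantially poorer expression or delivery to growth cones, since the binding module is the same. Nothing here suggests that, and fluorescence in the scored axons can show it.

I would conclude that ephrin-A5-induced collapse of these retinal growth cones requires calcium signalling in or near lipid rafts, while the same buffer placed at non-raft membrane leaves the response intact. This supports a domain-specific requirement in culture, although it does not identify the calcium source or show that raft calcium alone is sufficient for repulsion.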